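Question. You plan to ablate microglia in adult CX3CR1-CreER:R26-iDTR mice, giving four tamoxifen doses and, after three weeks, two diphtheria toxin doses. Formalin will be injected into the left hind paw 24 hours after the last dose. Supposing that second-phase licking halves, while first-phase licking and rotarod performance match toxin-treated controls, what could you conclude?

Model answer. The design equates expression of one gene with one cell type. Lineages often share such genes, so the intended cells can be credited with others' contributions. Neurofilament-M, for example, overcounts ganglion cells in early chick retina because other young neurons briefly express it.

CX3CR1 is also expressed by dorsal root ganglion macrophages, which can promote pain. The result would implicate the ablated cells collectively, but could exaggerate the importance of microglia.

The three-week delay leaves ganglion macrophages vulnerable, so a day-1 test probably confounds the two. The spared first phase does not resolve this, as macrophage depletion can give the same profile. Test instead three days after the last dose, when ganglion macrophage numbers have rebounded and spinal microglia are still mostly missing. Verify this in the tested mice by staining cord and ganglia for Iba1, and paw skin for F4/80.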